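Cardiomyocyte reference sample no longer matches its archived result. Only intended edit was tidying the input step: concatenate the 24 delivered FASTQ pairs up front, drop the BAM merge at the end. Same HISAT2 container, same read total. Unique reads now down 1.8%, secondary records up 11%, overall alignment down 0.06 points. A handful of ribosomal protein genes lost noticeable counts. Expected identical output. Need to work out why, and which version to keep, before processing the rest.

The concatenation is almost certainly responsible. HISAT2 reuses splice sites found earlier in a run, so one large run learns more than 24 small ones. The extra junctions probably reveal additional placements, turning unique reads into multimappers while overall alignment barely moves. Ties between spliced genes and processed pseudogenes would explain your lost ribosomal protein counts.

- I'll run both layouts with --no-temp-splicesite, which should make the counts essentially match. If not, I'll compare options and check R1/R2 concatenation order.
- I'll check that the lost reads now have NH above 1 and pseudogene hits.
- For production, I'll keep concatenation, with that flag and a fixed --known-splicesite-infile, then regenerate the reference. If novel junctions matter, I'll add them from a first pass.

The old version's extra unique reads aren't necessarily more accurate, so I'll keep it only if I must match archived results I can't reprocess.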